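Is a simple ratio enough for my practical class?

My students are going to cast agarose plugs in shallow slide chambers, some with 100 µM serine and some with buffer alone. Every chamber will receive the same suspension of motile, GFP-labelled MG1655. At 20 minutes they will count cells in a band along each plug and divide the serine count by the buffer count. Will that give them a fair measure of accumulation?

Best answer: Yes. What matters in a ratio like this is whether the denominator shows how many cells would occupy the band without an attractant.

It goes wrong when the reference is a non-swimmer. In shallow plug chambers, E. coli ∆fliC cells leave a bare zone next to the agarose at 20 minutes. That can be mistaken for repulsion, and dividing by so few cells makes any attraction look larger than it is.

Your students, though, will put the same swimming suspension in every chamber. Those cells have equal access to both kinds of edge, and the only intended difference is the serine. MG1655 gathers strongly at a 100 µM serine plug and does not gather at a buffer plug, which makes the buffer count just the baseline you need.

Have everyone use the same band area, distance from the gel, focal height and timing. Then let them divide the mean serine count by the mean buffer count and report it as fold accumulation, exactly as you propose.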